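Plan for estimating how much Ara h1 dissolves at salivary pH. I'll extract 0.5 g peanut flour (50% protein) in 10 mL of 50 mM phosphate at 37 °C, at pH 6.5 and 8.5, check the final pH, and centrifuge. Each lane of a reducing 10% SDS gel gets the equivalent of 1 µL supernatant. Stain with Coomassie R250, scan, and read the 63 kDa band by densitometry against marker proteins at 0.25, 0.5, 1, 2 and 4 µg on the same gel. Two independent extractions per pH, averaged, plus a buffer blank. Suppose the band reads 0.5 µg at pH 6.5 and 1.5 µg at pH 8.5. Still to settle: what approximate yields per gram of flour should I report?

Let's follow an Ara h1 molecule out of the flour. It meets warm buffer, along with flour components that can pull the pH away from its starting value. Phosphate buffers poorly at 8.5, so some drift is plausible there, but we measure the final pH and can label the result accordingly.

Next it sits through the spin and transfer. Could it drop out or be cut up? Our readings imply only 0.5 to 1.5 mg/mL, at pH values above its isoelectric region, and peanut flour has little protease activity, so large losses are unlikely with prompt handling. SDS and reductant then separate its trimers into the 63 kDa subunits we count. Losing its native shape is harmless now, because the spin has already decided what was soluble.

Both readings lie within our standards, although Coomassie binding differs between Ara h1 and marker proteins, perhaps by tens of percent. That limits absolute accuracy but largely cancels in the ratio.

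We used 20 mL per gram, so we multiply each 1 µL lane by 20,000. We should report about 10 mg Ara h1 per gram of flour at pH 6.5 and 30 mg/g at pH 8.5, as marker-equivalent estimates. That is a threefold difference, and about 2% and 6% of the flour's protein.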